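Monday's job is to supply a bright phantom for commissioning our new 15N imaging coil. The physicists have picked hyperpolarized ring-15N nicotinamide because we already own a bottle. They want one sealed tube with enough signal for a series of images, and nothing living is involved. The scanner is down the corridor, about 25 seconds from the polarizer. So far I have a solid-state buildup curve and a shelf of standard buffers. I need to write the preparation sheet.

What decides the brightness is the pH in that corridor. I would instinctively take a neutral buffer, reasoning that a nitrogen with a pKa of 3.35 is almost entirely unprotonated there. Yet its low-field lifetime at neutral pH seems to be just two or three seconds. My walk would last about ten lifetimes, and the physicists would blame their coil for an empty image.

A little base would bring some signal back, but the lifetime goes on rising toward pH 13, perhaps because proton exchange is suppressed. A phantom can stay that alkaline throughout, which spares me the large loss that comes with neutralizing.

Here is what goes on the sheet.

1. I polarize a base-free stock, since prolonged contact with alkali turns it into nicotinate.
2. I dissolve with plain water containing Tris at 40 mM, EDTA at 0.2 g/L and NaOH at roughly 0.15 M, set to pH 13. Heavy water would be a wasted expense, because it offers no rescue at neutral pH and can shorten T1 and reduce polarization in base.
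3. I verify pH 12–13 in the liquid from a practice dissolution.
4. I cap the sample in an alkali-resistant tube marked as corrosive and take it directly to the scanner. No magnetic carrier or protective agent is required.
5. Before imaging, we find the line near 300 ppm and follow its decay with pulses of angle α every TR seconds. The true lifetime follows from 1/T1 = 1/T1obs + ln(cos α)/TR and should be tens of seconds.
6. If we use the tube as a thermal reference afterward, I add in the nicotinate peak, about 1.8 ppm upfield.

Should a strong solid signal yield nothing, I will test the pH first. Reports from different labs disagree and the data are sparse, so I will try pH 7, 9 and 13 along our corridor beforehand.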